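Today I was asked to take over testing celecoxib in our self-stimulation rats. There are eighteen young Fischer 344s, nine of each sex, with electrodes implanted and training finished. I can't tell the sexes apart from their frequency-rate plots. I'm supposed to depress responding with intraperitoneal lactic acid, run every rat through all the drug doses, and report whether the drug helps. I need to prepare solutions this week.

First I must find each sex's own acid concentration, because matching plots say nothing about sensitivity. I'll step upward at 1 ml/kg in a few rats until both sexes show a similar, partial decline in peak rate. My guess is 5.4% for males and just 1.8% for females. The male solution stays away from females: one dose could all but end their pressing and leave them below baseline a fortnight later. No rat gets retested until its original curve returns. Reports are sparse and conflict across labs, so I'll trust these numbers only after checking them.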